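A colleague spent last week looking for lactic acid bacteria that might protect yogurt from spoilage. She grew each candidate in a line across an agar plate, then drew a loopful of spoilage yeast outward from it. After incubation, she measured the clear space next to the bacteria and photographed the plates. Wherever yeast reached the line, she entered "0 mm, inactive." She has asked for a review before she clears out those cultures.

Those entries do not yet justify discarding anything. An indicator can grow beside an active producer while being suppressed farther away, so she should inspect each photographed streak to its end. Because a loop running out of yeast also causes distant thinning, she should repeat with evenly swabbed streaks and matching plates without bacteria. She should then measure every bare or weakened stretch against those controls, totaling the two kinds separately. Candidates with distant inhibition stay for retesting. Only a streak that matches its control throughout supports "inactive under these conditions."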